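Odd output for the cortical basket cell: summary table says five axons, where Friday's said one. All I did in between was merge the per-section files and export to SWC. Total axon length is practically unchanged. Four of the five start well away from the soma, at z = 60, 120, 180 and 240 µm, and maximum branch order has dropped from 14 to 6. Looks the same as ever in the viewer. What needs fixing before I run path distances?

The axon is almost certainly disconnected at the section boundaries, given that 60 µm spacing. Each detached piece counts as a new axon and restarts branch order, while length and appearance barely change.

1. In a copy of the SWC, find nodes whose parent (column seven) is -1. Only the soma root should have that value. Also check whether the four pieces were attached directly to the soma.
2. In your tracing software, splice each piece to its matching ending in the adjacent section, reversing its direction if necessary. Avoid automatic nearest-point joining, which can pick the wrong branch.
3. Export again and confirm one root, one axon and a maximum branch order of 14.

If the merged file already shows one axon before export, check the export settings instead.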